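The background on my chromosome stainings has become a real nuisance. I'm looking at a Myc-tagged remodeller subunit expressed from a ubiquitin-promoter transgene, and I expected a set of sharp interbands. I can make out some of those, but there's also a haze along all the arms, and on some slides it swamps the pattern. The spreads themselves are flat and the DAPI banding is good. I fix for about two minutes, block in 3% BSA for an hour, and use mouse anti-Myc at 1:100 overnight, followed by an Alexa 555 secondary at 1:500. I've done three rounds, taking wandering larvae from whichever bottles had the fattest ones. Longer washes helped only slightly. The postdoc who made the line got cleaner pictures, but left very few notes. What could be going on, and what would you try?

My first bet is too much primary antibody, since 1:100 overnight is strong for many purified anti-Myc antibodies. Next is excess tagged protein, because an overexpressed remodeller subunit can coat the arms, and levels may vary with copy number and bottle conditions, including temperature. Fixation is third, as small timing differences change how much soluble protein stays on the chromosomes.

To separate these, stain your line beside an untagged strain at 1:100, 1:500 and 1:2000, include a slide without primary, and image everything at identical settings. Use uncrowded bottles at one temperature.

If the untagged strain is hazy, use the dilution with the best contrast and add 5% normal serum from the secondary's host species to the block, switching Myc clones if that fails. If haze appears without primary, spin the secondary and use it at 1:1000, or replace it.

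If only your line is hazy, outcross to get one copy. Rearing at 18°C gives better polytenes, but unlike GAL4/UAS, Ubi-p63E transgenes can give more protein there than at 25°C. That may not hold for your line, so compare spreads and a salivary gland western from both temperatures before choosing one. Then try 30 to 60 seconds in buffer with 0.1% Triton before a strictly timed fix to remove loosely bound protein. Persistent haze may be real binding, which an antibody to the endogenous subunit or a knock-in tag would test.

It's also worth emailing the postdoc for their antibody clone and rearing temperature.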